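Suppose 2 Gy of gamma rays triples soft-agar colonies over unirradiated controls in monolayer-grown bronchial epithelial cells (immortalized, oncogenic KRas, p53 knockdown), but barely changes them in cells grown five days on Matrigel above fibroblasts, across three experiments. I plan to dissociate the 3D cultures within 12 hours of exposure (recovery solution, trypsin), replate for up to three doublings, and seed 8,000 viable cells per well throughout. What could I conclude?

You could conclude that, in this sensitized bronchial line, cells irradiated in the 3D co-culture are less susceptible to radiation-induced transformation, measured as anchorage-independent growth, than cells irradiated as a monolayer.

The key is that each irradiated culture is compared with its own unirradiated control. One might wonder whether recovery from Matrigel loses the cells most prone to transformation, but both 3D groups go through the same recovery solution, trypsin and replating. A general loss of colony-forming cells would lower both counts and largely cancel in the ratio. To erase a threefold induction, recovery would have to remove nearly all the cells that radiation had set on that course while sparing the rest. That is implausible when you dissolve the matrix and collect the structures in bulk within 12 hours, before those cells have had time to grow into distinct clones. Up to three doublings also gives modest growth differences little opportunity to hide an effect of that size.

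Seeding 8,000 viable cells throughout accounts for differences in yield, and because both sets are finally tested in the same soft agar, the contrast points to their condition around the time of exposure.

Report the irradiated-to-control ratio for each format across the three experiments, alongside the colony counts. The protection belongs to the 3D system as a whole, including its matrix, fibroblasts and effects on proliferation and differentiation.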